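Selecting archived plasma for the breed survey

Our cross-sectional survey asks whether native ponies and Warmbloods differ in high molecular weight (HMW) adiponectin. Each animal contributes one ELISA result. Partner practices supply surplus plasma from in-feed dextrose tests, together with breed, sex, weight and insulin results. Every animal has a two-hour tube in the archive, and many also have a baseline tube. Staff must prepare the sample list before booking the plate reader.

Build the survey from baseline tubes, although the two-hour set is more complete. Dextrose can push HMW adiponectin up by around a fifth to a half, with little movement in total adiponectin. Ponies, lighter animals and mares tend to rise more, so identical post-meal timing could still create or conceal a breed difference.

1. Obtain feeding and collection times from each practice, since a label alone does not prove that a sample was taken at rest.
2. Select plasma collected before dextrose, with hay and concentrates withheld for three hours or longer. This puts both breeds on the same footing.
3. Request a new resting sample where none survives. Book a separate day, because nobody knows how long the rise lasts.
4. Never fill gaps with scaled two-hour values. Some animals do not rise at all, and insulin results are unlikely to identify them.
5. To gauge the bias locally, assay same-day pairs, subtract baseline from two-hour values and apply a Wilcoxon signed-rank test. Compare the shifts in each breed with the breed difference you hope to report.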